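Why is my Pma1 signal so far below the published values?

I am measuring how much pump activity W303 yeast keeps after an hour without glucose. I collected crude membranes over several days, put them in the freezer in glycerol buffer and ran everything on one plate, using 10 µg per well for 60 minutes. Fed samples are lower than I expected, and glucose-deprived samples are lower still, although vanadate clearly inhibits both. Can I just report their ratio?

Best answer: The phosphate in your wells comes from several ATPases, and vanadate blocks both Pma1 and an oligomycin-sensitive background. Withdrawing glucose cuts the pump to about a fifth of its activity. Freezer storage costs about half even in fed samples with glycerol, and can push starved samples below detection. Your ratio could therefore be background divided by a mixture of background and weakened pump.

Since starvation is your variable, give up the freezing. Prepare fed and starved membranes together and assay them immediately. Give each sample replicate wells containing no inhibitor, 400 µM vanadate or 40 µM oligomycin, then calculate:

Pma1 = (uninhibited rate − vanadate rate) − (uninhibited rate − oligomycin rate).

This requires a strain without oligomycin-resistant transporter variants. Fresh starved samples may yield only around 10 nmol of Pma1-derived phosphate at your loading, so include several standards below that. If replicate scatter covers the corrected value, call it undetectable and omit the ratio.

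The size of the storage loss is not well established across strains and conditions. Freeze part of your next batch and reassay it to find yours.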